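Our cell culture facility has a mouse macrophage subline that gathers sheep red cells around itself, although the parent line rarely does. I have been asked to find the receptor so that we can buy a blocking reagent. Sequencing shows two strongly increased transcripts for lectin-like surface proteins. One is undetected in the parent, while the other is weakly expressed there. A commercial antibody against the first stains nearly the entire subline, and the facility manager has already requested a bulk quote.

Before we buy anything, I need evidence of function. These cells can display many receptors at once, so deriving a sticky subline also carries along proteins that do no sticking. Being new to the subline and present on every cell would fit such a passenger perfectly. Meanwhile, the weakly expressed receptor might be too sparse in the parent to hold red cells.

I will obtain both extracellular domains now and compare their binding to sheep red cells by flow cytometry, with binding and non-binding controls. Lectin interactions can be weak, so I may need multimerized proteins. In the same round, I will titrate antibodies against each receptor in the rosette assay, beside isotype controls. Two-color staining of both lines will show which cells carry which protein, once I have checked the antibodies for cross-reaction.

I will recommend the target for which staining, binding and blocking agree. An antibody that stains without blocking might just miss the binding site, but a properly folded protein that also fails to bind is probably incidental.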